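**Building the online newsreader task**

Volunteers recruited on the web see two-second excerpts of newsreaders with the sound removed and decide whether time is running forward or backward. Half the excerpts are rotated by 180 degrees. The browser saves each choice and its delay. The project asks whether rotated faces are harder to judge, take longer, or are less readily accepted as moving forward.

1. **Put upright and rotated excerpts in separate blocks, divided by a rest screen.** One randomized list looks safer, but volunteers may let "right way up" stand in for "right way in time", and constant switching may delay rotated trials most. The list itself can then generate criterion and latency differences. Blocking should preserve the upright sensitivity advantage.
2. Send half the volunteers through each order, and test for order effects, so practice is not mistaken for rotation.
3. Reuse the excerpts in both blocks, randomizing direction in equal shares. Tag blinks, because they make direction easier to see.
4. Unlock the keys when the video stops, to keep exposure constant.
5. Separate skill from preference for each volunteer and orientation. Convert the "forward" rates for forward clips (H) and backward clips (F) to normal quantiles, z. Compare d′ = z(H) − z(F), c = −[z(H) + z(F)]/2 and log latency across orientations.
6. Test c against zero, since a shared "forward" preference, shown by negative c, may remain.

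These explanations are provisional. To check the design's influence, randomly assign volunteers to equally long mixed and blocked versions.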